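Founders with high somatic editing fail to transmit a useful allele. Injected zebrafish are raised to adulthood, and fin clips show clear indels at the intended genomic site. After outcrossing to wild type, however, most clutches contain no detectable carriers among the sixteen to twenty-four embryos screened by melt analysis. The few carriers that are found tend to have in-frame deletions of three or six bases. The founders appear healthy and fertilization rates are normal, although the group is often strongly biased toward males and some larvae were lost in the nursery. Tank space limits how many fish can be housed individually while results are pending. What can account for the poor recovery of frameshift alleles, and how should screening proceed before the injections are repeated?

My best bet is selection against frameshifts, compounded by screening too few embryos from mosaic germlines. I would rescreen these founders before reinjecting. These are the causes to consider:

- The gene may be needed for survival or germ cell development. Heavily edited larvae or germ cells drop out, leaving wild-type and in-frame alleles. Germ cell depletion produces males, so the sex bias fits, although crowding and poor feeding do the same. Compare with uninjected siblings.
- Transmission may simply be low, since fins predict the germline poorly. At 5% transmission, 24 embryos miss every carrier about 30% of the time.
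- Melt analysis can miss single-base indels and larger deletions that remove a primer site.
- Microhomology at the cut may favor three- and six-base deletions, which calls for a different guide.

The quickest test is amplicon sequencing of sperm and fin from each male, alongside day-old injected embryos if you have any saved. Frameshifts in fin but not sperm suggest germline selection or mosaicism, with consistent loss across males favoring selection. Frameshifts only in embryos suggest larval lethality, while in-frame alleles throughout suggest repair bias. Frameshifts in sperm mean you just need deeper screening. Fluorescent PCR with capillary sizing is a faster alternative that resolves single bases.

Hold males singly only while their results are pending, in batches that fit your rack, and keep the best three to five. For females, or if you cannot collect sperm, test about 96 embryos per outcross in pools of four to eight by sizing or sequencing. That gives about a 95% chance of sampling an allele transmitted at 3%. Raise siblings from positive clutches and genotype them by fin clip, since heterozygotes will usually be healthy.

If no frameshifts turn up, reinject with a guide that inDelphi predicts will favor them, including three- and tenfold lower doses so that more cells retain a working copy. Raise those fish at low density to recover more females.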